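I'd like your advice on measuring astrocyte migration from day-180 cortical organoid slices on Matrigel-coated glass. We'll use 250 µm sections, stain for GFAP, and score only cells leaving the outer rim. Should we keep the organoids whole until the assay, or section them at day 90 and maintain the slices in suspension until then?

Most people would worry about necrosis in whole organoids, but you score only the rim, which stays alive.

What concerns me is that your options reach one assay by different routes. Cells retain the effects of earlier conditions, whatever you standardise afterwards. A yeast promoter that is strong in cells raised on ethanol, for instance, is weak in cells that turn to ethanol after exhausting glucose.

Here the earlier condition is three months of floating with a cut face. Even a few days can prevent attachment, possibly through healing of that face, so you could lose slices or blame the astrocytes for an empty coverslip.

Keep the organoids whole, and cut on plating day. Section in ice-cold buffered saline, give the slices only 1–3 hours in the incubator, and plate those with healthy rims. Accept the dead centre, which tends to fall out and leave a ring that attaches and sprouts.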